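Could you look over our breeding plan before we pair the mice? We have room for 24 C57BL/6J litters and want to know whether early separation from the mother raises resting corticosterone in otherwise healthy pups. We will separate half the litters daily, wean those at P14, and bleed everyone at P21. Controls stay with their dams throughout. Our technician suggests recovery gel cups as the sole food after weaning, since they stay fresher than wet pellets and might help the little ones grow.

Use moistened complete chow, and be prepared for little or no rise in resting corticosterone. Recovery gel is often poor in protein and lacks vitamins. As the only food, such a gel tends to hold back growth and push corticosterone up, so you could get a convincing result that partly reflects malnutrition. That would not answer a question about healthy pups.

Begin with several litters in each of three groups: normally reared, separated and weaned early onto chow, and unseparated but weaned early onto chow. The third lets you distinguish separation from early weaning. Weigh the pups regularly, with humane endpoints for failure to grow agreed beforehand, and plot hormone against weight for each sex. This pilot matters because the dietary evidence is still slim.

Calculate litters per group as roughly 16 × (SD/difference)², using your own difference and the SD of litter means. Effects from gel-fed pups cannot supply that difference, however much you reduce them. If yours is close to zero, consider piloting stress reactivity or behavior before committing the remaining litters.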